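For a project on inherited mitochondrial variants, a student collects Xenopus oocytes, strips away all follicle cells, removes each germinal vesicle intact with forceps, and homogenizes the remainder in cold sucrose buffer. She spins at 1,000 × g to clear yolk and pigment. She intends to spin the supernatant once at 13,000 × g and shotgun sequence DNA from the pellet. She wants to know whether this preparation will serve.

**Question 1. When can a two-spin preparation give disappointing mitochondrial enrichment?**

It can disappoint when nuclear DNA remains suspended after the slow spin and later sediments with the mitochondria. Moth thorax homogenate retains much nuclear DNA after 1,000 × g. Such material calls for an extra spin, tuned by qPCR from a starting point near 6,000 × g, whose pellet is rejected before the mitochondria are collected.

**Question 2. Does this student's homogenate contain the source of that problem?**

It does not. The germinal vesicle is the oocyte's nucleus, and she lifted it out whole before homogenizing. The nucleated follicle cells are gone too. An extra spin would have essentially no nuclear DNA to remove, and discarding its pellet would waste some mitochondria.

**Question 3. What should she do next?**

She should carry on as planned. She transfers the cleared supernatant, avoiding the floating lipid, and spins it at 13,000 × g for 10 minutes at 4 °C. She then extracts the pellet, confirms that there is enough DNA, and prepares her library.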